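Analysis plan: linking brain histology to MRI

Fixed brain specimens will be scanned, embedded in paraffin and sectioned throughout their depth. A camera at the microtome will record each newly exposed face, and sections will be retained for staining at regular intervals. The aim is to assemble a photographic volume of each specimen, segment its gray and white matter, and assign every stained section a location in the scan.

Acquisition will begin with a lighting calibration. Perpendicular viewing admits subsurface tissue, whereas exact Brewster reflection isolates the surface at the cost of poor contrast and prominent cutting marks.

We will position the camera and a uniform source on opposing sides at approximately 57° from normal, selecting s-polarization. With the camera and polarizer unchanged, the source will be elevated a few degrees and directed at a face containing both tissue classes. We will compare several elevations and adopt the one with the greatest contrast and negligible subsurface signal. Residual banding will be accepted, because offsets that abolish it readmit buried structures. Classes will be assigned anatomically and rechecked after any lamp movement, which can invert their intensities.

Images taken through a telecentric lens will be rectified by a grid-derived affine transform and translated along the microtome's travel only. We will destripe by column normalization or center-sparing Fourier masking, whichever is cleaner with median filtering. Nonlinear 3D registration of MRI will precede 2D section matching.

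Because the lighting guidance is qualitative, validation will include orthogonal views and comparison with stained boundaries.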